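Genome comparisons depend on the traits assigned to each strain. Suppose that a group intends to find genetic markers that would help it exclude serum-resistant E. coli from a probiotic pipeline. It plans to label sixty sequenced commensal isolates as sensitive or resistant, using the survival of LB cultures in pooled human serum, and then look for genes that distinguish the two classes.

One genome can give opposite serum results, depending on how the cells were grown. Human serum kills E. coli Nissle 1917 raised in LB, while Nissle raised in M9 glucose multiplies in it. The proposed labels would put any such isolate in the sensitive class, and the resulting markers could pass the very strains they were meant to exclude.

Each isolate consequently needs two measurements. Grow it for 24 hours, shaking at 37 °C, in LB and in M9 with 0.5% glucose and 1 mM thiamine. Mix 25 µL of PBS-washed cells at 2 × 10⁷ per mL with 75 µL of serum, leave the mixture still at 37 °C, and divide the three-hour count by the initial count. Include Nissle from both media in each batch, and accept killing only when it reverses.

Keep both ratios in the data set, since the medium matters more for some strains than for others. For the marker search, label an isolate potentially resistant if it survives after either medium, and reserve the sensitive class for those killed after both.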